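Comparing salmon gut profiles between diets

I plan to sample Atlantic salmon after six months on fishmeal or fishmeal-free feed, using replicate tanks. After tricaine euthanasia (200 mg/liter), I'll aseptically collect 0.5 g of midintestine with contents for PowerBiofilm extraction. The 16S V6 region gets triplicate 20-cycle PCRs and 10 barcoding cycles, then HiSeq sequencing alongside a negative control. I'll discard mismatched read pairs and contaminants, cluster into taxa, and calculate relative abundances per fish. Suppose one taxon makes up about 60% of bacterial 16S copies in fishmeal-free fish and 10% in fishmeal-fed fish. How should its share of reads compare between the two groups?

Let's follow the copies into reads. We start with a proportion and measure a proportion, so the two should track unless our processing favours particular templates.

Could amplification bias erase the gap? The same taxon meets the same primers in both groups. If we recovered it half as efficiently as everything else, 60% would become about 43%, and 10% about 5%. To erase the difference, its relative recovery would have to differ about thirteenfold between diets, which is implausible here.

Could other DNA dilute it? Gut samples can yield host and reagent sequences, and plant ingredients can add chloroplast and mitochondrial reads. We remove these with the contaminants before calculating shares, so they mainly cost us depth, which HiSeq supplies generously.

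We should therefore see the taxon at roughly 60% of retained bacterial reads in fishmeal-free fish and roughly 10% in fishmeal-fed fish. That is about a sixfold difference, with the exact values shifted somewhat by amplification bias. It describes the taxon's share of the community's 16S copies, so we would need total bacterial load to compare absolute amounts.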